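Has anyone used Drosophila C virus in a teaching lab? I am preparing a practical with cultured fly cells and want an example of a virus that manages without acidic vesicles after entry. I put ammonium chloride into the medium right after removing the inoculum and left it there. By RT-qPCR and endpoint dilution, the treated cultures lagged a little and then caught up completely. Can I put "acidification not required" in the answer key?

What stands out is that your drug always went in well before rapid replication began. You have never challenged cells that were already making virus at full speed. A dose tolerated from the outset can slash RNA and titer when introduced at that point, and your two assays would both miss it because they sampled the same treatment. I cannot say whether fly cells do this, as the supporting evidence is limited and the cause unsettled.

You can find out with a synchronized, single-cycle infection. Using your untreated curve, start separate wells on drug after adsorption, just ahead of the steep section, in its middle, at its top and on the plateau. Crowd the middle times together, since the window can be brief. Change control medium on the same schedule, collect everything at once, and work out log10(treated/control) for both assays.

Confirm neutralization with a vesicle pH probe, and retest any drop with bafilomycin. Your lag could simply be slowed entry. For now, the key should say, "Final yield was unaffected by continuous treatment, and the requirement remains open."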